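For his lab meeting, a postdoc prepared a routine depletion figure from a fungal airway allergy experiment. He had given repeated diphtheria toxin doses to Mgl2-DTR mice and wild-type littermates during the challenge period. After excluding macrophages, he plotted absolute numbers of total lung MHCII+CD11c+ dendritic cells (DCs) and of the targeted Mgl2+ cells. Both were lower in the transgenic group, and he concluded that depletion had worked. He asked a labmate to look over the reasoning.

The conclusion is sound. There is a similar-looking experiment in which totals give the wrong answer. When the receptor is driven by CD11c and toxin is given for days during lung inflammation, CD64+ inflammatory DCs can increase enough to hide the disappearance of conventional DCs. A successful depletion then appears to have failed.

His receptor is driven by Mgl2. This narrower depletion can be expected to lower total lung DC numbers in fungal airway allergy, and there is no reason to carry over the offset associated with the CD11c driver. His targeted population and his total move in the same direction, leaving no discrepancy to explain.

He should finish the figure in the normal way. For each gate, he can report 1 − (mean Mgl2-DTR count / mean littermate count) and show the individual animals. The equally challenged, toxin-treated littermates are the right reference. The total should fall only partly, because many lung DCs do not express Mgl2. He can present the result as a successful depletion.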